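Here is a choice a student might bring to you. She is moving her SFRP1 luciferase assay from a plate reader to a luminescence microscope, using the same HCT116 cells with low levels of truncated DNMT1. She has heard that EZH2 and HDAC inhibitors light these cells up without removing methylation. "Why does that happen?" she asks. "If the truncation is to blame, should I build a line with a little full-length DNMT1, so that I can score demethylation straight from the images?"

We can answer half of her first question. The drugs work through histone marks. Inhibiting EZH2 lowers H3K27me3, inhibiting HDACs raises H3K27ac, and these marks move more easily in her cells than in parental ones. The signal can climb about tenfold or more, and a camera will see that light just as a plate reader does.

What nobody has shown is why the cells are so responsive. Perhaps the sparse, shortened enzyme is bad at recruiting histone modifiers. Perhaps the promoter is more thinly methylated to begin with, which might also be true in her proposed line. So she has no grounds to expect that months of rebuilding would let her read methylation from brightness.

She should keep her cells. Have her treat them and parental HCT116 for 72 hours with vehicle, tazemetostat at 1 µM, mocetinostat at 300 nM or decitabine at 200 nM, and compare expression to learn how sensitive her clone is. She should then pick leads by imaging, bisulfite-sequence the promoter against vehicle, and score demethylation only where methylation has gone down.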